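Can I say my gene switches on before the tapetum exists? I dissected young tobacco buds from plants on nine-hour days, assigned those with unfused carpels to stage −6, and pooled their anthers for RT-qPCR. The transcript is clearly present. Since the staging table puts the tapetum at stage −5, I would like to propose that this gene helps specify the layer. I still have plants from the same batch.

Your pool cannot establish that order. Tobacco carpels close slowly, and under short days the inner tapetum appears about two days before their tips fuse. Sorting by unfused carpels can thus put anthers about one stage too early, so your signal could come entirely from tapetum that has already formed. If the tips were nearly meeting, expect that the inner layer was there.

Section a fresh series of buds, starting with carpels that have barely begun to arch. Within each bud, score carpel fusion, inner tapetum and outer tapetum independently. Check that apparently joined tips have lost their separate epidermises, and measure the pistil, in sections if it is below 3 mm. Plot the scores against length, including buds that contradict the table. The two-day estimate comes from a single cultivar, so you need this check under your conditions.

Then repeat the RT-qPCR on buds safely smaller than those in which inner tapetum first appears. Better still, use in situ hybridization to see transcript and cell layers together. Even confirmed early expression would only suggest a role in specification.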